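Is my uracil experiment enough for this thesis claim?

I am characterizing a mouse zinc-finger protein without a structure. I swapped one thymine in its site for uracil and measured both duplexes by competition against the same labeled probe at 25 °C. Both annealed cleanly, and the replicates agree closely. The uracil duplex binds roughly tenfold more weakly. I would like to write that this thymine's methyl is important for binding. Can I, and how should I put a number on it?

Accepted answer: Yes, you can. The troublesome outcome in this assay is an affinity that barely changes, because a complex may rearrange and make up for the missing methyl. That is when you would compare cytosine with 5-methylcytosine and footprint the DNA with and without protein before calling the methyl unimportant. Your substitution costs a factor of ten, so the effect has plainly not been hidden, and the usual reading holds.

Fit each competition replicate to obtain a Kd, then calculate RT ln[Kd(U)/Kd(T)] for each matched pair. At your temperature, RT is 0.59 kcal/mol, so a tenfold ratio corresponds to about 1.4 kcal/mol. Report the mean and its replicate error along with both dissociation constants and your buffer conditions.

Describe that number as the net cost of removing the methyl. Any energy recovered through rearrangement would make the native contribution larger, which would only strengthen your claim. Keep your wording about importance for binding, since a methyl can act through DNA shape as well as by touching the protein. That statement needs no further experiments.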